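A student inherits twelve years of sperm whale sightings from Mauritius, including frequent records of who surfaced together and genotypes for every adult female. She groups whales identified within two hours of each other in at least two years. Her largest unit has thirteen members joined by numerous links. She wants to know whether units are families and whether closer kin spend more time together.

**1. Do numerous links show that the thirteen have always lived as one unit?**

They do not. The rule adds links but never removes them. Two gradually merging units, or two matrilines that are often apart, can collect plenty over twelve years.

**2. What should she calculate before accepting the unit?**

She should build a network for each well-observed year, dividing twice each pair's days in a shared cluster by the sum of their days identified. Eigenvector-based modularity exceeding roughly 0.3 suggests subdivision. She should then count the days those subsets spent together and apart annually. A sparse year without divisions does not establish cohesion.

**3. How should the pattern change her kinship analysis?**

A sustained climb from separation to almost continuous company calls for two units and a recorded merger date, because combining different families lowers within-unit relatedness. Irregular company calls for one unit with labelled modules. Comparing these with genetic mother-offspring clusters shows whether separate matrilines could explain a kinship-association correlation. No validated threshold distinguishes the two histories, so she should report pooled and split results.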